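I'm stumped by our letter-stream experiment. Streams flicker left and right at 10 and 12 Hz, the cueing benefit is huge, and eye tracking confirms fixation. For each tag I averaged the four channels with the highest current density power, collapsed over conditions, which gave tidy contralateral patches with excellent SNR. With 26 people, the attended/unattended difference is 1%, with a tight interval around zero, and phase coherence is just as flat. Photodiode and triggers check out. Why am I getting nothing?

I suspect your channel selection. Collapsing over conditions avoids circularity, but still assumes that attention acts where the response is strongest. The effect can lie elsewhere, even ipsilateral to the stream, possibly because attention broadens the response. Your four channels could then miss it in both power and phase coherence.

To check, map attended, unattended and their difference for each tag, also using average-referenced voltages. Either hemisphere may carry the effect, so run a cluster permutation test over all electrodes, correcting across tags and measures. Estimate its size with leave-one-participant-out selection to avoid circularity.

Both tags also sit in alpha, whose suppression can cancel a gain, though flat phase coherence makes that less likely. Alpha is stronger ipsilateral to the attended side, so check that any effect there peaks narrowly at the tag. Average phase-aligned trials before the Fourier transform, skip the first 500 ms after cue and flicker onset, and check the 20 and 24 Hz harmonics.

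If everything stays flat, report the precise null, then pilot tags above 15 Hz at lower contrast, in case the response is saturating.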